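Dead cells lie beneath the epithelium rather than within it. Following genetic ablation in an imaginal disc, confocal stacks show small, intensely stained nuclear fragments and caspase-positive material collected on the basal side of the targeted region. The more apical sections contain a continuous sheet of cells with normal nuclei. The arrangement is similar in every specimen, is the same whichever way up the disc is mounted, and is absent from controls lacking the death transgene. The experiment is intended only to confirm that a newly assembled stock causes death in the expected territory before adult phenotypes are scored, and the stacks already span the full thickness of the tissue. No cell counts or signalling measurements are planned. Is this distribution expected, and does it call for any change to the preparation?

Yes, this distribution is expected, and the preparation needs no change. Imaginal disc epithelia normally extrude apoptotic cells basally, so pyknotic fragments and caspase-positive debris collect between the epithelium and its basement membrane. Surviving neighbours close above them, producing the continuous apical sheet of normal nuclei.

The consistency between specimens, independence from mounting orientation and absence from controls all support genuine ablation. Provided the debris corresponds to the driver's territory, the stock has passed this check. Some debris may lie slightly beyond the boundary because it shifts as the tissue closes.

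For the record, save an orthogonal view and a projection of the basal sections alongside a control at the same settings, since an apical section alone can make a well-ablated disc look undamaged. Adult scoring can then go ahead with the same induction conditions.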